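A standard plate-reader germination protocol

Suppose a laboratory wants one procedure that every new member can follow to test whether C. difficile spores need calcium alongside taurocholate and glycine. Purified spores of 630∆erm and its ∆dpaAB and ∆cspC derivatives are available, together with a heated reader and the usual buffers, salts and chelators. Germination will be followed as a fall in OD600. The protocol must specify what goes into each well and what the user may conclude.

The customary minus-calcium well contains EGTA, which makes it a poor test of whether calcium is a required co-germinant. Chelation takes trace calcium away from every process that uses it, and EGTA also binds other metals. Under the conditions below, 630∆erm spores germinate without added calcium, as do mutants lacking the calcium dipicolinate store. Both are nevertheless inhibited by EGTA, beginning at only 2–10 µM. Omission and depletion must therefore occupy different wells.

1. Prepare 50 mM HEPES and 100 mM NaCl at pH 7.5. Add neither calcium nor chelator, and label the condition "no added calcium." This choice matters most.
2. Use ∆dpaAB spores for the test. Wild-type spores release stored calcium that stimulates their neighbors.
3. Run nongerminating ∆cspC spores in parallel to measure the decline due to settling.
4. Add taurocholate to 0.2% and glycine to 50 mM, and read at 37°C for an hour. Do not economize on glycine, because lower concentrations can hide the response.
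5. Compare the traces. Store-free spores germinate slowly, so expect OD600 to fall by only 10–15%. Confirm weak responses by time-lapse microscopy or by blotting for cleavage of the germination enzyme SleC.
6. In separate wells with the same germinants, titrate EGTA through the low micromolar range. Select the lowest dose that largely blocks germination.
7. At that dose, compare no addition, EGTA, equimolar CaCl2, and EGTA plus CaCl2. With store-free spores, 5 µM EGTA largely blocks germination, matching calcium partly restores it, and that much calcium alone gives no extra stimulation.

The last two steps ask whether a trace metal is needed at all. They do not identify its job, which could be a downstream cofactor role or signaling alongside glycine. Record those results under depletion, and report germination in step 5 as showing that added calcium and the spore's store are dispensable.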